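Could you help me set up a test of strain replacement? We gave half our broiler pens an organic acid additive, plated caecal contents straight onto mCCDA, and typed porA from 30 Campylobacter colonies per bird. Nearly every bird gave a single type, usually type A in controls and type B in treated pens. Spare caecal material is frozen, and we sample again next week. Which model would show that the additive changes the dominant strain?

Your outcome, the dominant strain, comes entirely from picked colonies. Even without enrichment, picks can miss a co-dominant type growing on the same plate, and all 30 can belong to a type making up only about a fifth of direct reads. Both groups could carry plenty of A and B, so measure composition before modelling it.

1. Extract the frozen material with bead beating, and dilute the DNA tenfold to relieve inhibition.
2. Next week, also harvest and extract each plate's entire growth, including confluent patches.
3. Amplify the porA short variable region in triplicate with a high-fidelity polymerase. Sequence deeply, alongside blanks and a known mixture.
4. Infer exact variants, discarding chimeras, sequences with stop codons and variants with ten or fewer reads overall. Check that rarefaction curves plateau, then equalise depth.
5. Compare B's share of direct reads between treatments, with pen as the experimental unit. Use the plate harvests to establish which types grew.

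Claim replacement only if direct reads support it, remembering that PCR can skew proportions and one porA type can contain several strains.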